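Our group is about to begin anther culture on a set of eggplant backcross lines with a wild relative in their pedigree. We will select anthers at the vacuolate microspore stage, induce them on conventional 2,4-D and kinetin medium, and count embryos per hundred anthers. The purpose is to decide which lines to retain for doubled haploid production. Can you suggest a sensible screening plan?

Screen on two media, or you may discard usable lines. Some eggplant × Solanum elaeagnifolium backcrosses produce callus alone on conventional medium, but embryos in roughly a month on half-strength MS with vitamins (2.2 g/L), 1.5% sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Other pedigrees may behave differently. Test that exact formulation against yours, using anthers from the same buds under the same conditions, and log embryos and callus separately at one and two months. Adopt it wherever microspore-derived embryos increase. Elsewhere, keep your medium and regenerate any callus before dropping a line.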